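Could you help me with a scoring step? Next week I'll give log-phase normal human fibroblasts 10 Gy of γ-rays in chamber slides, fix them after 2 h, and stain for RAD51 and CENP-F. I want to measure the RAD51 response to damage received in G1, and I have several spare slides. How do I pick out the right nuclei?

Use the spare slides to block mitosis. Fibroblasts irradiated before division can reach G1 by fixation and show RAD51 foci, and CENP-F cannot distinguish them from cells irradiated in G1. Keep 50 ng/mL nocodazole on from 1 h before irradiation until fixation, alongside vehicle and sham controls. Verify that anaphases and telophases are absent and S/G2 foci are preserved, then compare CENP-F-low nuclei between treatments. Treat any signal that the block removes as inherited, and attribute no more than what is left to G1.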